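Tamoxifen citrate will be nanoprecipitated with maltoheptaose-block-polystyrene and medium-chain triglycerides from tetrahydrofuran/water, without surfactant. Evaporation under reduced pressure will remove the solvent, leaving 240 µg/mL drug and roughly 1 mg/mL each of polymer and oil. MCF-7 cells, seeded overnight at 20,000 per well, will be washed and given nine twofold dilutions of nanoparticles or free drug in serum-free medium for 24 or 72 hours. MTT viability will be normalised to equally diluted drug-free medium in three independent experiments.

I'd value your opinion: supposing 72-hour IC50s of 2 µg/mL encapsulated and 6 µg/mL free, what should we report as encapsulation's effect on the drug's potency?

MTT measures the reduction of a tetrazolium dye to formazan, so the signal falls when cells are fewer or less metabolically active. It cannot identify which ingredient caused the fall, and the medium controls contain no carrier. The main question is therefore whether polymer and oil could produce the shift on their own.

At the encapsulated IC50 of 2 µg/mL, the stock has been diluted 120-fold, leaving roughly 8 µg/mL each of polymer and oil. If encapsulation did nothing for the drug, these wells would show only the modest effect of one third of the free IC50, and the carrier would have to supply much of the 50% loss. That is a lot to ask of these materials, even over 72 hours without serum. The particles have a neutral sugar surface and a largely inert polystyrene block, with no cationic groups or added surfactant to disrupt membranes. Complete hydrolysis of the oil would release roughly 50 µM medium-chain fatty acids, well below their usual toxic range. Carrier effects are more conceivable in the most concentrated wells, but tamoxifen should already have abolished the signal there.

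Residual tetrahydrofuran is similarly unlikely to matter, since even 1% surviving evaporation would fall below 0.01% at the IC50. Light scattering by so little carrier should be negligible, and would raise absorbance, making the particles look slightly less potent. Drug-free particles at matched dilutions would document both points and the carrier's tolerability, with viability near control expected at the relevant dose.

The result should be reported as an approximately threefold increase in potency on encapsulation, with the IC50 falling from 6 to 2 µg/mL in MCF-7 cells by MTT after 72 hours in serum-free medium. Both concentrations should be expressed as total tamoxifen citrate added.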